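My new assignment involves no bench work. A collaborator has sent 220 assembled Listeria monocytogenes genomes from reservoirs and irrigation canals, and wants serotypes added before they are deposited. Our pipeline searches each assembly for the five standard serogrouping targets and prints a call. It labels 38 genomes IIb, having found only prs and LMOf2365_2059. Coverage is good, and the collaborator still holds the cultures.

Copying those calls over as 1/2b could put 4b and 1/2a isolates into a public database under the wrong serotype. The pipeline reads the same markers as the bench PCR and inherits its blind spot. The 4b clone of sequence type (ST) 782 has no LMOf2365_1900, while some 1/2a strains, including members of ST1055, ST1492 and ST1494, have shed lmo0737 and picked up LMOf2365_2059. Both are found in surface water. Deeper coverage or a bench PCR would return the same correct gene content.

I already have the data to resolve this.

1. I will store the pipeline's call as a marker profile, with separate fields for serotype and evidence.
2. I will also flag genomes carrying prs, lmo0737 and LMOf2365_2059 together. From pure cultures these suggest 1/2a, or the 4b variant IVb-v1 if LMOf2365_1900 is present too.
3. I will run core-genome multilocus sequence typing on the 38 and the flagged genomes, alongside references of known serotype, and assign serotypes by clustering. This step matters most. A genome among lineage II 1/2a references is 1/2a whatever its markers say. In lineage I, I must identify the clone, because ST782, in clonal complex 2, belongs there along with true 1/2b.
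4. Where the calls disagree, I will trust the clustering and examine the marker's location. Flanking genes joined on one contig support real absence, whereas a contig break may be only a gap. I will inspect each genome, since patterns can vary within an ST.
5. For genomes without a close reference, I will request full O and H serology, using O to distinguish 4b and H to distinguish 1/2a from 1/2b. Until then, they stay "PCR profile IIb, serotype unconfirmed," marked as in silico.
6. I will report reassigned genomes divided by IIb genomes independently checked, because there is no general error rate to borrow.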